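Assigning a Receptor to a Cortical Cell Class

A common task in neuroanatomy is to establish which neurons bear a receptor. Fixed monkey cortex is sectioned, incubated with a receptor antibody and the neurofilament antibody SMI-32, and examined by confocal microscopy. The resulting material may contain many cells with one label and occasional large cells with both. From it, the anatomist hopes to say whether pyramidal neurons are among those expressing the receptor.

Most people begin by counting the overlap and calling it pyramidal, since most SMI-32-positive neurons are. However, the antibody also marks dendrites of some large multipolar neurons that are probably interneurons. A receptor found only in interneurons selects these exceptions, so every double-labeled cell may be one. Clean controls offer no protection against real labeling, and large size offers little, because SMI-32 staining rises with size. Record "large SMI-32-positive neurons of undetermined type," and withhold even a tentative pyramidal label until the following work is done.

First, survey all receptor-positive cells. When they are chiefly scattered and multipolar, and clear pyramidal neurons are unstained, suspect that the large ones are interneurons too.

Next comes the first of two decisive tests, which is shape. Follow each double-labeled dendrite through the image stack to its cell body. A pyramidal neuron must show both a pyramidal soma and a dominant apical dendrite running toward the pia. Score several similarly thick, radiating dendrites as multipolar, and do not classify isolated segments.

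The second decisive test is an independent principal-cell marker. Pair the receptor with neurogranin or CaMKIIα in the same cortical area, where true pyramidal expression should appear again. Preserve the receptor antibody and protocol. If host species requires a substitution, establish that the large cells are still detected before trusting an absence of overlap.

Finally, stain for GAD67 and subtype markers such as parvalbumin, preferably together with SMI-32. Some interneurons have no detectable GAD67 in the soma, so a negative result leaves the question open.

Report "pyramidal" when both decisive tests support it, "multipolar neurons, probably interneurons" when both oppose it, and "unresolved" when they conflict. Reserve "GABAergic" for directly labeled cells.

This caution rests on sparse observations in macaque prefrontal and cingulate cortex, and neither the frequency nor the transmitter of these cells is established. Your receptor may prove to be pyramidal when tested. Do not carry these shape criteria into subcortical nuclei.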